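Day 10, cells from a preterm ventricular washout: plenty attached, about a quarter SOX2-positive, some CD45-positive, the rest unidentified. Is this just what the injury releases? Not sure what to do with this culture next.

Partly. A mixed culture is plausible at day 10, but it also reflects collection and what survives plating. The CD45-positive cells are probably macrophages or microglia. The rest could be differentiating neural cells, fibroblast-like cells or choroid plexus epithelium. Find out which fraction you received, because lavage tends to give cultures poorer in CD133-positive progenitors than fluid drawn before irrigation, even after several passages.

I'd keep it and do the following:

- Feed every two days with serum-free N2/B27 medium containing 20 ng/mL each of EGF and FGF2, since serum encourages fibroblasts and differentiation.
- At 70 to 80% confluence, passage briefly with Accutase onto laminin at 30,000 to 50,000 cells per cm². Macrophages tend to stay behind.
- Stain spare wells for SOX2 with nestin and Ki67, plus GFAP, doublecortin, collagen I and cytokeratin. SOX2 alone also marks astrocytes.
- Freeze some unsorted cells as soon as numbers allow.

If the SOX2 fraction rises over two passages, expand and check CD133 at passage 3. If it stalls or flat cells take over, sort CD133-positive, CD45-negative cells, or try neurospheres if numbers are too low to sort. Expect a greater chance of needing to sort if this was lavage.

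For the next case, request the first aspirate before irrigation, keep it separate from the washings and analyse some uncultured. That will tell you much more about what the injury releases.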